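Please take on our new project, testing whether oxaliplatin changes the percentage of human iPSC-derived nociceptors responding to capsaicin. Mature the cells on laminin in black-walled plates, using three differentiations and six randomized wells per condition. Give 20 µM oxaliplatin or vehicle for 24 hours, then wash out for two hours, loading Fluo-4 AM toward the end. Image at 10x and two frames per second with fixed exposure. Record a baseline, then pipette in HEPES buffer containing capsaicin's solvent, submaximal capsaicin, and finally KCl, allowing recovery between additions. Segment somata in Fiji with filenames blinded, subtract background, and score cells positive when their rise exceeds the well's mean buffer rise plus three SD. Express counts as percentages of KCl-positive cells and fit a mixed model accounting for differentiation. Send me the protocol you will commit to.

The percentage you want is only comparable if a positive call means the same thing in both conditions, so I looked at where oxaliplatin could affect the scoring. It could kill neurons or alter dye loading, but the KCl denominator restricts the claim to surviving, excitable cells, and loading is unlikely to erase robust responses. Washout limits acute drug effects. A single submaximal capsaicin dose avoids repeated-dose desensitization and leaves room for change, while two frames per second is ample for somatic calcium signals.

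The buffer addition is more troublesome. Pipetting produces shear, and nociceptors can answer it with real calcium transients. Oxaliplatin can increase excitability and mechanical sensitivity, so treated wells may respond more to buffer. Because each well's cutoff comes from its own buffer response, the treatment could raise the bar used to judge it. As a rough illustration, if one cell in ten gives a buffer rise of one unit and the rest give none, the cutoff becomes one full unit, against about 0.3 if only one in a hundred responds. Identical capsaicin responses would then yield fewer positives after oxaliplatin, hiding sensitization or suggesting a loss. The mixed model cannot repair that.

I would commit to your culture conditions, 24-hour treatment with 20 µM oxaliplatin or vehicle, two-hour washout, Fluo-4 imaging, buffer, capsaicin and KCl sequence, and analysis, with two changes. First, score every well against one common cutoff for fractional rise over the preceding baseline, set from unstimulated baseline noise in a pilot and fixed beforehand. Keep buffer responses as a separately reported outcome. Second, deliver every addition slowly against the well wall at a fixed volume and rate, chosen so that buffer rarely triggers cells in either condition, which keeps shear responses from being counted as capsaicin responses. I cannot say how mechanically sensitive your cells will be, but I am fairly confident that the original cutoff carries a real risk of treatment-dependent bias.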